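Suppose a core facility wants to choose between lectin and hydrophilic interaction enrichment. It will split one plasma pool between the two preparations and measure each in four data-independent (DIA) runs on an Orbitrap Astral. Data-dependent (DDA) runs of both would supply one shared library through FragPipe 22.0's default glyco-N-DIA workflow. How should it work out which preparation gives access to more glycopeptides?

A quick tally of library matches would understate what the preparations contain. Each tally counts only the overlap between a preparation's detectable glycopeptides and the library, and this workflow sheds nearly half of the DDA identifications as it builds that library. Sharing the library gives both arms the same gaps, so neither earns credit for recovering an omitted glycoform.

The count should therefore come from the DIA spectra themselves, which leads to these steps.

1. Each spectrum mixes everything isolated together, so keep isolation narrow. Use 3 Th windows from m/z 955 to 1655, with normalized collision energy at 30%.
2. Intact masses are recorded in the survey scans, so let Byonic 5.5.2 derive up to two precursors per scan from MS1. Search both arms against the same plasma protein database, with tolerances of 10 ppm for precursors and 20 ppm for fragments.
3. Counts need a common standard, so hold each run to a 1% peptide false discovery rate and require two of four replicates within an arm.
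4. That standard leaves glycans unverified, so review peptide-bearing Y ions and monoisotopic assignments for hits that could sway the choice.

This route yields roughly twice as many unique matches per run as the default library, perhaps helped by a smaller database and different error control. It also lacks some 40% of the library's hits, so compare the arms using the same search.

If intensities are wanted too, first reduce the DDA results and shared library to unique peptide-glycan pairs under one confidence cutoff. Among pairs of similar score, compare retention with and without UniMod identifiers. Should only unlisted glycans be lost, an expanded UniMod table or another builder is worth trying, with a second audit to see whether it helps. Investigate export filters for other sizable losses, and retain the library if both classes largely survive. Present intensities as a subset, and choose the enrichment on the direct search counts.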